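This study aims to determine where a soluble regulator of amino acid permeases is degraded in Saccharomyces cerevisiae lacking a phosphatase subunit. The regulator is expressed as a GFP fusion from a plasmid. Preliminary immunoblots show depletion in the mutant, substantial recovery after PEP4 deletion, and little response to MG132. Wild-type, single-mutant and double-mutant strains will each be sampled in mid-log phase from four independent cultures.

Assign vacuolar degradation only if rescue is accompanied by two findings. GFP must accumulate within CMAC-defined vacuoles in the double mutant. In addition, the phosphatase mutant must show luminal signal and a Pep4-dependent increase in free GFP / (free GFP + full-length fusion). Recovery alone is insufficient, because deleting PEP4 may alter the nutrient signaling that destabilizes the regulator. As this mechanism remains hypothetical, assess phosphorylation by comparing mobility in phosphatase-treated and mock-treated extracts. If recovery is cytoplasmic, report a possibly indirect requirement for vacuolar proteases without naming a compartment.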